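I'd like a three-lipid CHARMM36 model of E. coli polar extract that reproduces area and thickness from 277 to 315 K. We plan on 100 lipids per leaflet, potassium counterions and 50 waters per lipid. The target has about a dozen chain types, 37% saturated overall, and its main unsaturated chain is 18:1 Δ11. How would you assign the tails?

You'll be asking a few shapes to behave like many. Pruning a mixture tends to shift its balance, and probably removes the misfits that obstruct tight packing.

With your extract, the dominant native pairings give 50% saturation and omit short kinked chains. The bilayer can then be too ordered, especially when cold, so you'd underestimate area and overestimate thickness.

Hold saturation near the target, even though one lipid then lacks a saturated tail, and swap Δ11 for non-native oleoyl, whose mid-chain Δ9 bend can compensate for lost diversity. Per leaflet, try 72 POPE, 23 PG with two cy17:0 chains, and five cardiolipins with one cy17:0, one oleoyl and two 16:0 chains. Success varies between labs, so verify area, thickness and tail order against the complete mixture across your range, using microsecond replicates at 277 K.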